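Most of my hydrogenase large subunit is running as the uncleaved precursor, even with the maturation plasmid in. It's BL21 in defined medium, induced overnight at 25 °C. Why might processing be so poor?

Too little nickel is my first bet. The protease only cleaves the large subunit after nickel is inserted, and BL21 imports it poorly, partly because BL21(DE3) lacks functional FNR. I'd consider these causes in order.

1. Nickel or iron is limiting. Add NiCl2 and 100 µM ferric ammonium citrate before induction, since the iron centre must go in first. The best nickel dose varies between labs and systems, so titrate it. With HypA and HypB present, 1 µM can suffice for the Cupriavidus soluble enzyme in M9 autoinduction and more can lower activity, while the IPTG-induced regulatory enzyme can improve up to 100 µM. Keep EDTA low, as it ties up nickel.

2. Expression is outrunning maturation. Drop to about 50 µM IPTG, or the equivalent for your promoter, and try 18 °C. Check that the precursor is soluble, because aggregates won't be processed.

3. A maturation component is missing or poorly expressed. You need hypABCDEF and your enzyme's own protease, such as HoxW, because the host proteases rarely substitute. Aerobic production of Cupriavidus enzymes also benefits from HypX. A C-terminal tag on the large subunit can interfere too.

4. Aeration is too high for your enzyme. If it is oxygen sensitive, switch to microaerobic or anaerobic conditions at induction.

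Start with small cultures at 0, 1, 5, 25 and 100 µM nickel, each at normal and low induction, then blot the soluble fractions and assay activity. If nothing shifts the band, sequence the maturation plasmid, then try adding a nickel permease and repeating the titration, or move to a K-12 host.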